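Dear student,

A glowing neuron in a G42 reporter mouse can fire about 200 times a second, provided that it lies in neocortex. In piriform cortex the same line labels different cells, which manage roughly a third of that. The glow gives no hint of the change.

Gut microbiologists meet something similar. Several genes taken to signal bile acid conversion remain common in short bowel syndrome even when the products are almost missing, probably because other bacteria have similar genes. In each case, a label covers different things in different surroundings. Now consider your project.

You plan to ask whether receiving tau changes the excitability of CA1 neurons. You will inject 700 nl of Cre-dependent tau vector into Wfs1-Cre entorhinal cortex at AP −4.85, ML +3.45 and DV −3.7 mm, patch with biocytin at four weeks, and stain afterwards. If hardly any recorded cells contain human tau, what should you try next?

You too are relying on a label to mean the same thing everywhere. Wfs1 is your glow, dorsal entorhinal cortex your neocortex, and the deeper site your piriform. The extra cells may be stellate neurons projecting to the dentate, although, like the bacterial explanation, that remains an inference. You could spend months patching the wrong subfield and decide that transfer is rare.

Wfs1-Cre alone will not direct tau to CA1. Your depth gives dentate spread with weaker CA1 labelling, whereas DV −3.3 gives CA1-selective spread. Stain spare slices and compare tau-positive somata per unit area in both subfields. Then test both depths with a Cre-dependent reporter. If the dorsal injection labels CA1 stratum lacunosum and spares the dentate, as it should, resume at −3.3, and map the injection in every mouse you record from.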